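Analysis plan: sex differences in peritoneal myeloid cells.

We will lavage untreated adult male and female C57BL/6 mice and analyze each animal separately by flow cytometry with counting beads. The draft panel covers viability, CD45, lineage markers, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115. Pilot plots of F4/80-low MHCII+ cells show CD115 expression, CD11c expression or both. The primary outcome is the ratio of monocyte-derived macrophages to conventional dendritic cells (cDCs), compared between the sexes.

The cells expressing both CD115 and CD11c need attention, because they include macrophages and apparent cDCs. Assigning them by CD115 would enlarge our numerator and shrink our denominator together, possibly by different amounts in each sex. CD64 does not separate them and CD206 does so only partly.

We will therefore add intracellular RELMα, staining surface markers cold before fixation and permeabilization. An identically processed fluorescence-minus-one control will define positivity. For each animal, D will be the double-positive count and p its RELMα+ fraction. Macrophages will equal the CD115+ CD11c− count plus pD, and cDCs will equal the CD115− CD11c+ count plus (1 − p)D. We will not pool p across animals or sexes.

Ly6C+ events among the RELMα− double-positive cells will be treated as probably monocyte-derived. If staining separates poorly, we will report the ratio with all of D assigned to each lineage in turn. Evidence for this assignment is limited and applies to populations, so we would follow up any sex difference by testing CCR2 or Flt3L dependence.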